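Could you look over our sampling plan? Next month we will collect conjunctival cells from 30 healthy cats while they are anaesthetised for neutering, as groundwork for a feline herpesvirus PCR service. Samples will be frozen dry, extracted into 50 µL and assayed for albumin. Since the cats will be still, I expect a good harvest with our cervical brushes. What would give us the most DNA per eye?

Replace the brushes with small flocked swabs, and expect about fivefold more host DNA, even from motionless cats. Scraping harder loosens cells, but yield also depends on reaching the mucosa, carrying the cells away and giving them up during extraction.

The margin may vary with the products and kit, so verify it by randomly assigning one eye of each cat to each device. Process both alike and calculate brush Ct minus swab Ct for albumin. With near-perfect efficiency, two raised to the mean difference gives your fold gain.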